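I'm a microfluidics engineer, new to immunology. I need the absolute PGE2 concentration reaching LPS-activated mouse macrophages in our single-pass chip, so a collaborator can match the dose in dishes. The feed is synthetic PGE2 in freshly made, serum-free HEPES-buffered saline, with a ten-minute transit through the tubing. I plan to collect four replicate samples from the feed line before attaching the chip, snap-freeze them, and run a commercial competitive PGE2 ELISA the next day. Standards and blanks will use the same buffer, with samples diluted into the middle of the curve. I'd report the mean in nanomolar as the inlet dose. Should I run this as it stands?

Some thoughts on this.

Will the PGE2 survive the trip? It dehydrates in strongly acidic or alkaline conditions, and albumin can speed its breakdown. Your feed is buffered and serum-free. Ten minutes should cost very little, as should one night frozen.

Does HEPES do anything besides buffer? It can generate peroxide under light, particularly with riboflavin present. This is fresh saline without riboflavin, so I consider that minor. Could the buffer alter antibody binding? Perhaps, but the standards and blanks share it. Any solvent from the PGE2 stock should be very dilute by the time it reaches the plate.

Could the antibody be measuring something else? Competitive assays can cross-react with related prostanoids. However, these samples contain synthetic PGE2 and have never touched cells. That matters because LPS-activated macrophages make their own PGE2. Sampling upstream keeps their contribution out. Reading in the middle of the curve also gives the best precision.

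Is the tubing just a conduit? It can take up some lipid, especially without a carrier protein. But PGE2 is mostly ionized at neutral pH, which limits that loss. Fluid collected where the line meets the chip already reflects whatever the tubing removed. The chip could take up a little more, but you are reporting the inlet dose. Continuous flow should also limit depletion.

Do four replicates establish absolute accuracy? They show sampling and assay scatter, while accuracy rests on the kit standard. That is an ordinary limitation and should be acceptable for matching a biological dose.

Yes, I would run it as it stands, and I am fairly confident it will give a usable number. Collect at the chip end of the primed line at your working flow rate. Correct for dilution, convert using 352.5 g/mol, and report the mean with its spread as the inlet concentration.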